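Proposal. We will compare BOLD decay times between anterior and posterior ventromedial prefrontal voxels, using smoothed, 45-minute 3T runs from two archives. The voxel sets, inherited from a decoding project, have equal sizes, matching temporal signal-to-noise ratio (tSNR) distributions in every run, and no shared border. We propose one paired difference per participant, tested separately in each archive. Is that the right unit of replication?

Review. The customary objection is that runs are too brief to capture slow decay, but 45 minutes is ample for lags of tens of seconds. I also considered whether the sets differ in something else that enters the score, since that can manufacture a contrast. Slow-growing yeast, for instance, gain little volume before dividing and get mistaken for division-control mutants.

In this cortex, low tSNR can make timescales look long, although experience varies between labs and unmatched comparisons need checking. To create your contrast, however, it would need one set to have lower tSNR, and yours match in every run. Go ahead with participants as replicates, taking each set's median and testing the paired differences in each archive.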